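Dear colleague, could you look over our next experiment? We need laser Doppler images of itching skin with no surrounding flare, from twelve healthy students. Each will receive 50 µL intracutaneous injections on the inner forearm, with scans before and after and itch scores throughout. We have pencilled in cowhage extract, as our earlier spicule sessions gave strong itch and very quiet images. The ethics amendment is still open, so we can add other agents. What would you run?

I would replace the extract, since your quiet images depended on the spicules. Injected cowhage seems to reach deeper mechano-insensitive C-fibres, and you should expect a flare exceeding 10 cm² instead of roughly 1 cm². Amend the protocol to β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, keeping your volume. Keep BAM8-22 that dilute, and accept a little redness at the puncture. Published support is modest, so try both in a few volunteers with vehicle and histamine controls, confirming that they itch and that vasodilation stays near or below 1 cm².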